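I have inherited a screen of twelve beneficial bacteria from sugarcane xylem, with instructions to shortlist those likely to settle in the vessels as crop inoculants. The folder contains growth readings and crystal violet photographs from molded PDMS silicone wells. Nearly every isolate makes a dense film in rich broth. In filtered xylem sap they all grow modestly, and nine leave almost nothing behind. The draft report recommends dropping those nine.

Before I discard anything, I should ask what these cells had to hold on to. Sap imitates the liquid in a vessel, but water-repellent silicone is a poor imitation of its cellulose-rich wall. Those nine could be false negatives, and adding cells would leave that mismatch in place.

I will coat the wells with carboxymethyl cellulose coupled to dopamine, which anchors it. That means dissolving the conjugate in water, adding 20 µL of 1 M NaOH per mL, covering the bottoms overnight at 37°C, and rinsing three times. The water contact angle should roughly halve.

I will try 0, 5, 10 and 20 mg/mL in sap and broth, starting at OD600 0.1 for 24 hours at 28°C. Every combination needs a sterile blank, because the negatively charged coating may hold crystal violet. After recording growth and staining, I will measure the stained fraction of ten fields per condition and repeat with fresh cultures.

Support for this coating is thin, and my isolates may respond differently. I will rerank them on whichever surface best separates cultures from blanks.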